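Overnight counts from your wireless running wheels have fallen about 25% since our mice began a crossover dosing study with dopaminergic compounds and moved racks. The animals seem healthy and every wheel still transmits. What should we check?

Start by plotting each mouse's nightly counts against the dates of the move and each dose, marking vehicle and washout nights. The mice are most likely really running less, since wheel running is sensitive to both dopaminergic drugs and changes in surroundings, even in healthy animals.

Dosing is the first suspect. A drop on drug nights that recovers during washout is probably a treatment effect, and both antagonists and agonists can produce one. If it persists only after active compound, suspect carryover and lengthen the washout to at least five half-lives and until running returns to baseline. If vehicle nights are low but undosed nights are normal, habituate the mice to the procedure and dose at a consistent time.

If counts are down every night, look at the new rack. Compare light at cage level, including stray light after dark, along with temperature, airflow and vibration. Disruption from the move itself usually fades within a week or two. Moving a few undosed cages back is the simplest test, if you have spare animals.

Check the wheels too, because transmitting doesn't prove that they turn freely or count every revolution. Make sure none is touching bedding, the hopper or the cage wall, and clean the spindle of any that stops quickly. Turn each 20 times by hand on the new rack and confirm that the software records the expected count under the right cage. Look for gaps in the overnight files as well, since metal racks can weaken reception, and give the receiver a clear line of sight if you find any. Send us the ID and data file for any wheel that still miscounts.

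Hourly counts are especially useful here. A dip after dosing followed by recovery suggests a drug effect, while a shifted start every night suggests lighting. If the move and dosing can't be separated, record five to seven undosed nights before the next crossover period, and compare treatments with vehicle on the new rack.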